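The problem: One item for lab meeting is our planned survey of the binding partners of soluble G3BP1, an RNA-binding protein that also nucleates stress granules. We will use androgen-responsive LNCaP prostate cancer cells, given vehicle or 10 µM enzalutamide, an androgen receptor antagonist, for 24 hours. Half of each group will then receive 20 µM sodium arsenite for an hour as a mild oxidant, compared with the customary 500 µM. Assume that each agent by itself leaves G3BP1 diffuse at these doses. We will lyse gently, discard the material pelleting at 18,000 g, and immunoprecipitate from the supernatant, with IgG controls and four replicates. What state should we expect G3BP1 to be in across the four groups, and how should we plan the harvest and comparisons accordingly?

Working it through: The simplest expectation is diffuse G3BP1 in all four groups, since neither agent alone condenses it. That assumption settles the vehicle and single-agent groups, but it says nothing direct about the combination. Granule assembly is a threshold process, driven by the amount of ribosome-free mRNA available to G3BP1, so two treatments can each look inert while both moving cells toward that threshold.

The low arsenite dose might argue against concern, being only a twenty-fifth of the customary one. However, arsenite acts through eIF2α phosphorylation, which can rise without producing visible granules. From general knowledge of LNCaP cells, androgen signalling supports their growth, mTOR activity and protein synthesis. A day of enzalutamide could therefore leave initiation weakened and the cells primed for a small second insult. The opposite is possible, since fewer active polysomes could mean less mRNA released, but partial inhibition should leave plenty. On balance, granules in the combined group are the better working prediction, although this remains an inference.

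Condensation would matter little if gentle lysis returned everything to solution. Granule shells do disperse, but their stable cores can survive lysis and sediment at about 18,000 g. The planned spin could thus remove G3BP1 and its granule partners selectively from one group. Their absence from the immunoprecipitate would resemble treatment-induced dissociation, even if they had actually become more closely associated. IgG controls and four replicates would not reveal this, and normalizing to recovered bait would not correct a change in which population was sampled.

The harvest should therefore be planned for diffuse G3BP1 in three groups and quite possibly condensed, partly pelletable G3BP1 after both agents. Before the full survey, stain all four groups for G3BP1 and a second granule marker at the intended harvest time. At harvest, keep the pellets and measure G3BP1 and candidate partners in matched total, supernatant and pellet fractions. Compare the arsenite effect with and without enzalutamide, and interpret any combination-specific loss as departure from the soluble pool unless those fractions show that solubility was unchanged.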